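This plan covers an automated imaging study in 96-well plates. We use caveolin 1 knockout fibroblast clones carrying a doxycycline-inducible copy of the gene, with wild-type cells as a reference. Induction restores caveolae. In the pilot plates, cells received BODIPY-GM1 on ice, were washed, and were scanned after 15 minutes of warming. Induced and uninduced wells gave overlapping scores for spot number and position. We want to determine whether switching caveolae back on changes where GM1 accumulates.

The pilot wells received one cold dose and only minutes of warmth, conditions under which cells with and without caveolae are expected to look alike. Caveolar budding is slow and probably contributes little to early entry. Scanning more wells will not expose a defect that needs hours of excess lipid, and a later scan would add no lipid.

1. **Exposure.** The primary wells will remain in 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C. They will then be washed and chased without probe for 1 hour at 37 °C.
2. **Acquisition.** We will add 20 nM LysoTracker Deep Red late in the chase and scan live, staggering wells to equalize timing.
3. **Primary score.** Each cell's score is background-corrected BODIPY intensity within the LysoTracker mask divided by its whole-cell intensity. Displacing one channel by more than a punctum's width gives chance overlap. Induced and uninduced cultures will be compared within each clone.
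4. **Retention.** Sister cultures will go to flow cytometry for total probe.
5. **Controls.** Cold-binding and 15-minute plates will run in parallel and should show no induction effect. Wild-type wells with and without doxycycline will test the drug itself.
6. **Alternative explanations.** We will load unlabeled GM1 at 5 µM with 0.2% albumin for 3 hours and seek inclusions with 0.5 µM Nile red. Thin-layer chromatography and a cathepsin substrate should show similar probe metabolism and lysosomal function across groups.
7. **Interpretation.** Rescue means that induction lowers the lysosomal score and retention while restoring a perinuclear pool, whose Golgi identity will require a marker.

The expected pattern rests on a few mouse fibroblast clones, and findings elsewhere are inconsistent. The analyst must therefore first check that uninduced and wild-type cells separate after loading. Conclusions will not extend to uptake rates, ordinary lipid loads or animals, or distinguish the effect of dose from that of time.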